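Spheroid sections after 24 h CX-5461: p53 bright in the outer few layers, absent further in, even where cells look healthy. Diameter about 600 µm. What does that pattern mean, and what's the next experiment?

My best bet is that only the rim is cycling. At 600 µm, inner cells are often quiescent and short of oxygen and nutrients, with less of the replication and rRNA synthesis that CX-5461 needs to induce p53. Poor drug penetration comes next, then low glutamine, which can leave a normally effective dose unable to lower pre-rRNA or raise p53. Reduced p53 synthesis and uneven fixation are also possible.

Next, treat spheroids for 24 hours with vehicle, CX-5461 or 10 µM nutlin-3a, adding 10 µM EdU for the last two hours. Stain central sections from about ten per group for p53, Ki-67 and EdU, and run 5′ ETS RNA FISH to map pre-rRNA.

- If vehicle interiors have little Ki-67, EdU or pre-rRNA, quiescence is likely, although penetration could also be poor.
- If CX-5461 removes pre-rRNA only at the rim, suspect penetration or low glutamine and try a higher dose or 48 hours. More drug might overcome either, so also compare 1 and 10 µM in monolayers with and without glutamine.
- If pre-rRNA falls throughout and nutlin induces inner p53, CX-5461 gets in but fails to trigger the response.
- If nutlin also gives only a rim, suspect low p53 synthesis or fixation. A histone stain will check whether the interior stains properly.

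If it remains ambiguous, dissociate spheroids and treat immediately for six hours, co-staining p53 and Ki-67. A uniform response implicates drug access or the local environment, while unresponsive Ki-67-negative cells support quiescence.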